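Dear student,

A green glow spreads across the atrium in certain mutant zebrafish hearts. It comes from a pacemaker reporter, so the pacemaker seems to have grown. In fact that tissue is missing, and much of the glow belongs to cells of the heart's outer covering, which also switch the reporter on.

Mouse geneticists have a comparable trouble with OX40-Cre, a tool for deleting genes in activated T cells. It also deletes them in the epidermis, so a disease that starts in skin cells can be pinned on T cells. Each tool reaches beyond the cells it is known for, and we misassign what the others do.

That brings me to your plan.

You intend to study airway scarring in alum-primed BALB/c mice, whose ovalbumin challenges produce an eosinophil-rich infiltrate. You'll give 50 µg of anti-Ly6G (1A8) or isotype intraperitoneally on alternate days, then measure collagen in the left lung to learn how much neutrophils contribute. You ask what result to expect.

Your antibody corresponds to the reporter or the Cre, and your eosinophils to the heart's covering or the epidermis. Expect fewer neutrophils, and quite possibly fewer eosinophils. I can't predict the collagen, but if it drops, you could award neutrophils an effect that belongs to their neighbours. Imaging can sort out the fish's cells, but you are removing yours, so identifying them is only a start.

Please don't assume that 1A8 takes only neutrophils from these lungs. Many eosinophils there can display Ly6G and are probably depleted directly, although they might also depend on neutrophils for recruitment. Use the right lung for absolute eosinophil counts, with Siglec-F, CD11b and CD11c and no Ly6G gate. If they are down, compare anti-CCR3 against its own isotype, making sure that neutrophils survive and eosinophils fall at least as far. If both antibodies reduce collagen, try 1A8 in mice already lacking eosinophils before claiming a separate neutrophil role.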